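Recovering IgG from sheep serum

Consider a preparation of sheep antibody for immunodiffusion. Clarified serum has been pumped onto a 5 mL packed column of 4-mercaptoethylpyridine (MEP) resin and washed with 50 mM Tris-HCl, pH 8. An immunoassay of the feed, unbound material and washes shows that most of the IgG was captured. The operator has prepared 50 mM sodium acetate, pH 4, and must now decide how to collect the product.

Elute with the 50 mM acetate already prepared. Pump it through until the outlet reaches pH 4 and the absorbance peak has passed, collecting fractions and neutralizing them promptly. As the pH falls, the ligand gains positive charge and repels the antibody.

The same buffer can perform poorly when MEP particles are mixed with one small, fixed volume of it. At around 20 mg of magnetic particles per mL, most antibody may stay bound. Raising acetate toward 0.5 M or thinning the suspension can then help more than further acidification, although stronger buffer also releases more impurities. Reports of this behavior are mixed, and it should be checked for each adsorbent.

Here, however, the resin is in a packed column. Fresh eluent continually renews the buffering and carries released antibody away, so there is no reason to sacrifice purity by strengthening it. Confirm the result in the ordinary way: divide eluted IgG by the amount bound, which is feed minus unbound minus wash IgG, and examine the pool for albumin by SDS-PAGE.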